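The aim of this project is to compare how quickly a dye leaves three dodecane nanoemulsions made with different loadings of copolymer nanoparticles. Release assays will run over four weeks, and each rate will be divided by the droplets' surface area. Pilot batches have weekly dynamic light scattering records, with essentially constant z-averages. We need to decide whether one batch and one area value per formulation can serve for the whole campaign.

A fixed area requires a fixed size distribution, which constant z-averages do not establish. They can conceal broadening or a second population, and lost area would then be misread as slower transfer. Evidence for this is limited to a few related emulsions, so we will test ours.

We will first check the pilot polydispersities for a clear rise. The decision itself will rest on analytical centrifugation, which separates droplets by size, performed on replicates at preparation and weekly. Diameters will follow from d = √[18ηv/(Δρa)], with η denoting aqueous viscosity, v creaming velocity, Δρ density difference and a centrifugal acceleration.

We will overlay volume-weighted cumulative distributions. A batch will keep its original area only while its standard deviation and mean remain within replicate scatter and no coarse tail or second population emerges. After that, we will replace it. The highest loading is likely to need replacing first.

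Area per oil volume will be 6Σ(fᵢ/dᵢ), where fᵢ is the volume fraction in size class i. Absolute areas will be approximate, since using the oil's density neglects the shell.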